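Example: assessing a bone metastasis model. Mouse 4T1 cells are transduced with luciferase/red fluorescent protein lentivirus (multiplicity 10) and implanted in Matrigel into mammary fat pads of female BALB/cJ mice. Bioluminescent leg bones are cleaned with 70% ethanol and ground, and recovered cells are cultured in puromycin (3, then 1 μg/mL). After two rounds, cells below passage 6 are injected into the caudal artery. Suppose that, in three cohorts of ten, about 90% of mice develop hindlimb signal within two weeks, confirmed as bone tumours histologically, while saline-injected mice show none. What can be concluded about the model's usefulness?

I first wonder what all this handling does to the cells. Lentivirus at a multiplicity of ten can insert several copies, the reporters impose some burden, and passage through mice and puromycin selects a subset of the population. Growth could therefore differ from parental 4T1. But 4T1 is already aggressive, and a change would only undermine the model if tumours failed to form or progressed too quickly to study. About 90% take within two weeks suggests a workable window. Altered growth would matter for a claim of increased bone tropism, which needs a parental comparison anyway.

Next I consider the recovery steps. Ethanol kills cells on the bone surface, but a brief rinse of intact bone should largely spare the marrow. Grinding loses some cells, and puromycin removes host cells and tumour cells lacking the vector's resistance marker. Matrigel supplies growth factors at the fat pad, but is left behind before arterial injection. These steps may narrow diversity, yet evidently leave cells capable of colonising bone.

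Could the labels mislead me? Luciferase and red fluorescent protein are foreign antigens in BALB/c mice and can provoke rejection or reporter loss. That clearly isn't strong enough to prevent luminous tumours over this period, although it could matter in longer or immunotherapy experiments. Histology also establishes that the signal corresponds to tumours in bone.

I would conclude that this is a rapid, reproducible, high-take model of hindlimb bone colonisation in immunocompetent mice, suitable for imaging tumour growth and testing treatments against it. Caudal artery injection delivers cells directly to the hindlimb circulation, so the result describes seeding and outgrowth, without testing escape from a primary tumour. Within that scope, the model is useful as it stands.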